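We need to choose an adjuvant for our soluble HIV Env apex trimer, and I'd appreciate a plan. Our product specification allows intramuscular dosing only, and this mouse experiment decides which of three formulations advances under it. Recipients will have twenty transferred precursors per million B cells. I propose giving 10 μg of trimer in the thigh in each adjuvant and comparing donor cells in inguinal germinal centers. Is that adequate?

Yes, use the thigh throughout. That design misleads when the question is whether a protein can prime at all, because apex trimer in Sigma adjuvant can fail in muscle yet work intraperitoneally. Your specification makes intramuscular performance the question. Poor recruitment by that route is a relevant result, and success in the spleen after abdominal injection would not change your choice.

Verify the precursor frequency in a few spare animals, then immunize one day after transfer. Prepare each adjuvant according to its instructions, holding antigen dose, injection sites, and volume constant within your approved limits. Include intramuscular mRNA-LNP as a positive control if you have it.

Collect inguinal nodes and serum at day 13, and again from separate mice at day 42. Score the donor fraction of germinal center B cells, verify binding with trimer and epitope-knockout probes, and assay epitope-specific IgG. Advance the formulation that reproducibly gives the strongest specific response. State the conclusion as intramuscular performance in mice, since primates may respond differently.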